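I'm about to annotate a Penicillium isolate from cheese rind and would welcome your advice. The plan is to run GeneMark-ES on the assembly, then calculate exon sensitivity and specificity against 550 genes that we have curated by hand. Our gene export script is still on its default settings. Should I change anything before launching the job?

No change is needed. The export setting worth attention in other projects is flank length, because SNAP trained on 500 to 1,000 Toxoplasma gondii genes gives up as much as about ten points on both exon scores with 1,000-base flanks instead of 250. GeneMark-ES, however, trains itself directly on the genome. Nothing your script exports enters its training, so that penalty cannot occur. Give it the assembly, run it in fungal mode, and compare its predictions within your 550 curated genes, requiring both ends of each exon to agree.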